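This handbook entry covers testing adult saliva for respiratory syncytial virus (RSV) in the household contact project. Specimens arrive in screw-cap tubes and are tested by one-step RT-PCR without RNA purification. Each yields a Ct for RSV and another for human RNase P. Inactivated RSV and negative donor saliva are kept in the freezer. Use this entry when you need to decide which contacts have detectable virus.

Above all, let the prepared tube settle for at least five minutes and pipette only the supernatant. Mixing for a representative sample carries over particles that seem to inhibit amplification and can cause false negatives.

1. Heat at 95 °C for 30 minutes, cool with the cap on, and add an equal volume of 2× TBE-Tween. Do all mixing now, because later mixing undoes the next step.
2. Stand the tube upright at room temperature for five minutes or more so that solids sink. Substitute centrifugation only after validating it, as its benefit is inconsistent.
3. Transfer 5 µL of upper liquid to 15 µL of master mix, keeping clear of the deposit. Never vortex, flick or pipette-mix the tube between wells. If the deposit rises, let it sink again.
4. Read negatives cautiously. Even correctly handled saliva sometimes loses the viral signal while RNase P stays normal, and clear-looking specimens can fail too. A separate aliquot spiked with inactivated RSV reveals interference more directly.
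5. Extract RNA or request a swab if that spike fails or infection remains likely. Neither more dilution nor more heat dependably restores the signal.

Complete the following checks before first use. Settling has limited support, from SARS-CoV-2 with SYBR Green, and results elsewhere are mixed. It may not help with RSV or our reagents.

1. Establish the cutoff from an in-house standard curve and detection limit, because Ct values differ between assays.
2. Confirm each primer set in saliva, where primers that work on clean RNA can fail.
3. Spike a few dozen negative salivas before heating, at about a million genome copies per mL. Keep them unpooled to expose donor differences.
4. Run each mixed and settled, in replicate, and compare detection rates and observed minus expected Ct. Raising 2 to that difference gives the apparent fold loss at full efficiency.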